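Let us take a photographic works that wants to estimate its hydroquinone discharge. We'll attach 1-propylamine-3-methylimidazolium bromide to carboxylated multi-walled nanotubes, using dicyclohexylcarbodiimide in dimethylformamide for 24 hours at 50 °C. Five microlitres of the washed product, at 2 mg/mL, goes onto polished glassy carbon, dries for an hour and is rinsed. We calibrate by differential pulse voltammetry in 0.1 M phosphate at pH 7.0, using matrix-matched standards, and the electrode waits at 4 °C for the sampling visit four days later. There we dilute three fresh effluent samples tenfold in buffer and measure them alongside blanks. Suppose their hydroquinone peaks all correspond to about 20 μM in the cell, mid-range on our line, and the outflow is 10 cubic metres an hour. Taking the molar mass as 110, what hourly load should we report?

We are using a calibration made four days earlier, so we consider whether the electrode's sensitivity could have changed much in between. That would require the coating to detach or degrade. However, the imidazolium groups are held by stable amide bonds, the nanotubes are insoluble, and the rinsed film has been sitting cold and unused. We would expect drift of roughly a few per cent, and even 5% would be unimportant for a discharge estimate, so we can use our line.

We first undo the tenfold dilution, which turns 20 μM in the cell into 200 μM in the effluent, or 0.20 moles per cubic metre. At 110 grams per mole, that is 22 grams per cubic metre, equivalent to 22 mg/L. Multiplying by 10 cubic metres an hour, we report a hydroquinone load of about 220 grams per hour at the time of sampling.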